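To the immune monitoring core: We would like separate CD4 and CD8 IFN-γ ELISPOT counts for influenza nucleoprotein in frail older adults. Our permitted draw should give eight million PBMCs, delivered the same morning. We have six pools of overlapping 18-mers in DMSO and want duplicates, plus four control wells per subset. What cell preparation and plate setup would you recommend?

Thank you for including the cell yield, because you are asking for two readouts from a capped supply. Whenever each readout is prepared by removing the cells needed for the other, half the useful material goes unmeasured. Ordinary depletion of two aliquots would give you eight wells per subset at 500,000 starting PBMCs each, enough for your controls and just two pools.

We can get all sixteen from one anti-CD8 separation. CD8 cells need neither release from the beads nor added presenting cells to give about the same spot counts as CD4-depleted PBMCs.

We would rock the PBMCs for 20 minutes at 4°C with five to ten anti-CD8 Dynabeads per expected CD8 cell. The bound cells, washed twice, become the CD8 assay, and the unbound cells, cleared again on the magnet, become the CD4 assay. Each fraction goes into 1.6 ml, plated at 100 µl per well.

Please order anti-CD8 beads specifically, and prepare two peptide dilutions. Although the evidence is slight, selecting CD4 cells on beads or giving them the CD8 dose each seems to lower their counts about threefold. We would use 3.3 µg/ml per peptide for CD8 and 0.33 µg/ml for CD4, after confirming both in a few responders with matched DMSO.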